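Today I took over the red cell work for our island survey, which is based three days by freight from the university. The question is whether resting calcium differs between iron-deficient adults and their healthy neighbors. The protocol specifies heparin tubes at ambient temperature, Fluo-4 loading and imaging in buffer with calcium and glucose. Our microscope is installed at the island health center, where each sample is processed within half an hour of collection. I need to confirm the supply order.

Do these tubes ever have to wait? If they rode the freight route warm, the cells would lose ATP and admit extra calcium in the assay, and I would choose refrigerated citrate-phosphate-dextrose-adenine instead. Even then I would test stored against fresh blood, because that remedy has not given consistent results across labs.

But the microscope is on the island, and half an hour is far too short for that depletion. Fresh cells give much the same baseline in either anticoagulant. I will order the heparin tubes and follow the protocol as written.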